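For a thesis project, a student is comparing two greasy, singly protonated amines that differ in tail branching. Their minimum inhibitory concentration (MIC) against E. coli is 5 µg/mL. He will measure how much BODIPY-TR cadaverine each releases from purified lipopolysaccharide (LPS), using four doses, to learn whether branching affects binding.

Which doses should he choose? He should try 0.625, 1.25, 2.5 and 5 µg/mL, since displacement can already be considerable at a quarter of the MIC.

Why not go much higher? Beyond roughly twice the MIC, readings can sink and understate binding, even below the critical micelle concentration. Mixed amine–LPS micelles probably quench the freed probe, so only rising responses should be compared, at equal molarity.

Would an LPS-free control reveal this? No, because those micelles require LPS. The turning point is poorly established, so he should check it by titrating to 20 µg/mL with LPS present.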